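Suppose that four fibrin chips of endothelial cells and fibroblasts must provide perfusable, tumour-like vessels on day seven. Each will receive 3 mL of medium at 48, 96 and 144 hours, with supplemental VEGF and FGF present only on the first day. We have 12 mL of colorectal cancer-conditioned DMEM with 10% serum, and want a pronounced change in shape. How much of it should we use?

The natural answer is all of it. Choosing the maximum can backfire when a product depends on how its parts arrange themselves: forcing light-reactive peptides to gel can reduce their polymerisation, probably through unsuitable packing. Vessel networks have such a limit too, becoming misshapen and unreliable to perfuse at half conditioned medium or more.

For that to matter, the available maximum must exceed the working dose. Four chips fed three times with 3 mL need 36 mL, so the entire stock, evenly shared, makes one-third. On this growth-factor schedule, that fraction gives tortuous but perfusable vessels.

Use all 12 mL. Prepare each feed from 1 mL conditioned medium and 2 mL fresh medium carrying the remaining supplements at 1.5 times normal strength.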